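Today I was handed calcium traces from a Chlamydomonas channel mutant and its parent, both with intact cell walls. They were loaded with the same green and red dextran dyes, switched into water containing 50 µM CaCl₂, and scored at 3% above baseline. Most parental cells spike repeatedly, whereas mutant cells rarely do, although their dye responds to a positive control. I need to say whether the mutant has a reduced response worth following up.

Chlamydomonas cells lacking a wall can stay flat during hypo-osmotic shock even when walled cells spike. A wall-deficient background could therefore masquerade as a channel defect. Both of these strains have walls, however, so that explanation does not apply, and the responding parent shows that the assay works.

I will make the ordinary comparison, dividing responders by total cells for each strain and putting a confidence interval on the difference. I can read the lower fraction as a reduced response and recommend complementation to test whether the channel gene is responsible.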